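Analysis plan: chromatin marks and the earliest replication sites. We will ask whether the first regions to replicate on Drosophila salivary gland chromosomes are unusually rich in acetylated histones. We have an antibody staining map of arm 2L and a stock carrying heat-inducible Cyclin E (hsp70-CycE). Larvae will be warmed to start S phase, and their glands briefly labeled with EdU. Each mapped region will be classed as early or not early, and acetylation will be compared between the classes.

The comparison requires nuclei that have only just entered S phase, or later regions will be misclassified as early. We will therefore heat larvae for 30 minutes at 35 °C. The conventional 37 °C delays and scatters entry, probably because cells recover unevenly from a transcription block. We will use larvae about to pupate, whose natural S phases have largely ended, and dissect after 70–90 minutes of recovery at room temperature. Before classifying any region, we will confirm that this interval gives predominantly early labeling patterns in our stock.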